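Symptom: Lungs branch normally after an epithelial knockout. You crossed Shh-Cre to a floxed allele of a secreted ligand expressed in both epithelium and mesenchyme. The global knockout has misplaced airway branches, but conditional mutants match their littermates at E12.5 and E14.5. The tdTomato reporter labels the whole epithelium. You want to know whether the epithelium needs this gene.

Do not call the gene dispensable yet. An early driver can leave undeleted cells that supply their neighbors, hiding a defect that a later driver reveals. The reporter shows recombination only at its own locus. Measure loss of the floxed exon in sorted epithelium during branching, and repeat with an independent driver, such as Sox9-Cre, excluding deletion in cartilage precursors. Experience varies between labs, so check your own driver and allele. Until loss proves nearly complete, write: "No defect was detected in this genotype at E12.5 or E14.5. Deletion may be incomplete, so an epithelial requirement remains possible."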